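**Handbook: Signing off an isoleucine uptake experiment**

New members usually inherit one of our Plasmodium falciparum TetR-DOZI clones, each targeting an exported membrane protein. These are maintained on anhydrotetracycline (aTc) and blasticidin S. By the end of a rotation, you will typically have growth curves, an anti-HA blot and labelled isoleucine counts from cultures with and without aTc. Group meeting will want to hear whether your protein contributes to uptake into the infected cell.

1. Drop blasticidin S about four weeks before the final assay, because it can lower host-cell permeability.

2. **Always assay the unmodified parent too.** Measure initial uptake per cell in both lines, stage-matched, with and without aTc. Tagging or incomplete rescue can leave a well-growing clone defective, so matching arms may both be abnormal.

3. Work out B, clone over parent on aTc, because this exposes the shared defect. Then work out W, withdrawn over maintained clone. Present B, W and B × W with confidence intervals. The product is the fraction of normal uptake remaining if aTc leaves the parent unchanged.

4. Blot with an antibody to the native protein, since anti-HA cannot detect the parent's copy.

5. Rely on W alone only when B is about one. Describe low B with W about one as existing impairment without detectable further loss.

6. Pursue low B with independent clones, a tag-only line and aTc titration, because several causes are possible.

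7. Follow a flat result with a knockout and paralogue measurements, since residual protein or compensation can sustain uptake.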